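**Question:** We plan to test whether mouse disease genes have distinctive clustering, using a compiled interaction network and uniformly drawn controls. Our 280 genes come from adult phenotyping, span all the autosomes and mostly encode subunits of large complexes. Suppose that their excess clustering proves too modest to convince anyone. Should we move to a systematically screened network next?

**Best answer:** Your groups differ in the kind of gene they contain, as well as in disease status. When a score responds to a second trait, the group richer in that trait gets undeserved credit. Brain imagers meet this when estimating water movement along vessels: nerve fibres crossing in the same direction inflate the index.

Complex membership could do that for you, because subunits' partners also bind each other. Even a modest excess might be wrongly attributed to disease. In humans, disease genes cluster in functions with distinctive topology, and neither systematic screening nor degree matching removes that. I'd suspect the same in mice.

To find out, change the controls first. Pick several dozen broad process terms, omitting electronic and interaction-derived annotations. Because genes carry several terms, start with 280 random annotated non-disease genes and swap members, keeping only swaps that shrink the summed squared mismatch in term counts. Run to a plateau, repeat for 1,000 sets, and see whether any excess survives.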